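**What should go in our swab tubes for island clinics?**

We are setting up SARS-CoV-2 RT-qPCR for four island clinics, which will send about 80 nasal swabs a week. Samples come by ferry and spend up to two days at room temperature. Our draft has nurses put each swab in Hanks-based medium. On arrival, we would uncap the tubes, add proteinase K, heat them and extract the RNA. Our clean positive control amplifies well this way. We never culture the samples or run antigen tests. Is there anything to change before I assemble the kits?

**Best answer**

Send the tubes out with proteinase K already in them, in plain water. Under your draft, nasal RNases have the whole crossing to attack the RNA, and staff must open infectious tubes. Your clean control cannot reveal that damage because it contains no nasal fluid.

The dilute enzyme keeps for a couple of weeks at room temperature. Once the swab is in, viral RNA holds for about three days, probably because the protease destroys RNases. Drop the Hanks medium, which can lose RNA even with enzyme present. A Tris, EDTA, Tween and DTT buffer does not improve shelf life either.

1. Mix 20 µL of 20 mg/mL proteinase K with 980 µL of nuclease-free water per tube, giving 0.4 mg/mL. Use the tubes within about two weeks.
2. Have nurses put swabs straight in, and process them within three days.
3. Heat the unopened tubes at 37°C for 30 minutes, then at 75°C for 30 minutes. Treat them as infectious until you have validated inactivation with your tubes and heater.
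4. Purify the RNA for best sensitivity. Alternatively, confirm that the protease is fully inactivated and use the liquid as up to two-thirds of the reaction, accepting a Cq two to three cycles later.

The stability evidence is thin, hot or longer journeys are untested, and any sensitivity gain over adding enzyme on arrival is unmeasured, so check your own limits.

First, digest BSA for an hour with dilutions of stored and fresh enzyme, and compare loss of the 66 kDa band on a gel. Next, spike intact virus at two levels, one near your detection limit, into fresh and aged tubes, with and without pooled nasal fluid. Hold them for zero, one and three days at your worst ferry temperature, then extract alongside a reference in commercial RNA stabilizer. At ideal efficiency, fold loss is 2^ΔCq. Finally, validate with paired patient swabs before reporting results.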